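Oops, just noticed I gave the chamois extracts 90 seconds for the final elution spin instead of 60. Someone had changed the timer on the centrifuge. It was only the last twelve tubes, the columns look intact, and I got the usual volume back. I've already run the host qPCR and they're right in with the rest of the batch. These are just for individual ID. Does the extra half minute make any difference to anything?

No, the extra half minute makes no difference, and you can use those twelve extracts exactly like the rest.

Nearly all the liquid passes through the membrane early in the spin, so the additional time just spins an almost empty column. It won't damage the DNA or meaningfully change its concentration or purity. You also got the usual volume back and the host qPCR matches the batch, which is the check that matters for individual ID.

There's no need to re-extract or add replicates beyond your normal scheme. Jot the 90 seconds in your lab book, set the timer back for the next run, and carry on with the genotyping.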